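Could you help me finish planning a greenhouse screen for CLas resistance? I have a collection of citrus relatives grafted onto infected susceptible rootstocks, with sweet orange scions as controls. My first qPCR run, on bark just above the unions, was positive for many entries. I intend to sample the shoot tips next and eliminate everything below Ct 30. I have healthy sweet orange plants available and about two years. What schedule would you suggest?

A scion on an infected rootstock can have CLas DNA right up to its tip while its leaves stay negative and its budwood infects nothing. The likely reason is that the stock sends up bacteria, which qPCR detects whether alive or dead. Occasionally the reading approaches sweet orange's, so your Ct 30 rule could eliminate resistant entries. Hold on to them, and take candidates and controls through this plan.

Now, verify that every stock is infected. Begin by scoring Ct 34 or lower as positive, 34–36 as suspect, and anything higher as negative, since infected bark often gives only a modest signal.

Throughout both years, repeatedly assay midribs and young flush, keeping stem tissue out of those tubes.

As early as you can, graft two apical budwood pieces, each 3–5 cm long, from each scion onto healthy sweet orange, saving part of each for qPCR. Avoid bark patches, which take poorly. Tip-prune the recipients three months later and assay their leaves at months 12 and 24.

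If resources allow, also test leaves of rooted cuttings after ten months or shoots of sweet orange grafted on top. Start soon, because failing stocks can kill resistant scions. Such decline is no reason to reject an entry, and failed propagations count as missing data.

At the end, cut the scions back to 5 cm above the union and assay new leaves 30 days later. Regrowth pulls bacteria upward, so expect susceptible plants to turn positive.

Eliminate entries with reproducibly infected leaves or transmission like sweet orange's. Retain those negative in leaves, regrowth, and recipients, provided the controls become positive. Negative tips add confidence, while the rest should be described as apparently resistant, with bacterial DNA in stems.

This approach rests on few genotypes and one rootstock and cannot exclude faint or passing infection. Continue monitoring your selections, and evaluate them in the field separately.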